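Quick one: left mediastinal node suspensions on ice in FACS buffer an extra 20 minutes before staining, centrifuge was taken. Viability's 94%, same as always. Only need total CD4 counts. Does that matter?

No, that's fine. An extra 20 minutes on ice in FACS buffer won't meaningfully change CD4 staining or cell numbers, and your unchanged viability is reassuring. Lymph node suspensions routinely sit that way for an hour or two during a large harvest.

Spin and stain as usual, and compare the counts with your other runs as you normally would. The cells will have settled a little, so resuspend them gently before taking a counting aliquot.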